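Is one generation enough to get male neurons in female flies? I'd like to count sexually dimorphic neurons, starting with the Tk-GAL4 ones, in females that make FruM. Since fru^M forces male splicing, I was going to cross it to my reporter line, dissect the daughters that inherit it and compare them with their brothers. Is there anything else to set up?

**Best answer:** Allow extra generations to get the fru^4-40 deficiency into your reporter line, by recombination if your transgenes are on chromosome three. You want fru^M/fru^4-40 daughters, which develop the male set of about five or six Tk-GAL4 neurons per side. Your quick cross gives fru^M/+, where specification is only partial, so you would underrate fru. Each genotype makes FruM from a single copy, and why they differ is unsettled.

Watch your labeling tools as well. The fru^FLP knock-in is a partial loss of function, so it cannot stand in for either + or the deficiency. Use Otd-nls:FLPo if you need a recombinase, and verify cells by projections and FruM antibody.

Compare counts by full genotype, including faint cells, against ordinary females and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Hold off on blaming doublesex unless a deficit survives over the deficiency.

The heterozygote effect is established for just this class, so run both female genotypes for your other neurons. Those needing doublesex, such as P1, won't be masculinized in either.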